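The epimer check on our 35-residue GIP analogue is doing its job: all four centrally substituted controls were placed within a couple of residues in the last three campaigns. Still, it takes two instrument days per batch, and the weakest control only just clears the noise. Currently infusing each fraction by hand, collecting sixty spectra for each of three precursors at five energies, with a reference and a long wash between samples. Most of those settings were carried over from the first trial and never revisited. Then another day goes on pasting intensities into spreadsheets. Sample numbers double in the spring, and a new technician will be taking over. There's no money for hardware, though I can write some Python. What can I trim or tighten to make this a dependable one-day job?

Cut the charge state and energy combinations first, using your three campaigns to choose. You collect 900 spectra per sample, and probably need under a quarter of them.

1. Script the analysis. Convert files with msconvert, read them with pyteomics, and output fragment ratios, site calls and control results, keeping fragment charges separate. Check that it reproduces your spreadsheets.
2. Rank the fifteen conditions by how well they separate the weakest control from reference scatter. Don't choose on signal alone, since a lower precursor charge can fragment well yet lose the site, and higher energies can erase the contrast. Check whether scoring only doubly charged y ions helps your weakest control, looking for a gain in normalised intensity one or two bonds C-terminal to the D-residue. Choose the best two or three conditions that correctly place all four controls using two campaigns, then test on the third.
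3. Recalculate with 15, 30 and 60 spectra. Keep sixty wherever the weakest control needs them. If its scatter is mostly between infusions, an independent repeat will help more than extra scans.
4. Measure carryover after your most concentrated sample, and shorten the wash to what gives a clean blank, plus a margin.
5. Try a reference every three or four samples, provided the old data show little drift.
6. Save one automated acquisition method. If you already have an autosampler, try slow flow injection.

Before handover, have the technician run one batch both ways with blinded controls. Fix concentrations and pass limits in a short procedure, run the weakest control at both ends of each day, and keep the full method for borderline samples.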